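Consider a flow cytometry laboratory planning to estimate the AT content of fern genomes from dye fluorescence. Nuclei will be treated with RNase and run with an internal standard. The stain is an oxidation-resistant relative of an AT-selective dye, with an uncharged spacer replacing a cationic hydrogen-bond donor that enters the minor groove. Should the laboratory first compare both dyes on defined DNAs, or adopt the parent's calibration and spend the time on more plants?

Instrument drift, the customary concern, is dealt with by the internal standard.

Borrowing the calibration, though, assumes that a molecule keeps its order of preference after losing part of its recognition surface. To judge that, ask what the part did at each kind of site. If it was an asset at one and a liability at another, removal shifts the two in opposite directions. Equality is no natural stopping point, since the rest of the molecule has preferences too.

In this dye, the donor is probably an asset in electronegative AT-rich grooves and a liability beside guanine amino groups. The spacer could leave AT-rich nuclei dimmer and GC-rich nuclei brighter. A weakened preference would understate the differences between ferns, while a reversed one would put the species in the wrong order.

The comparison should come first. A stabilized analog stripped of a recognition group may favour the very sequences its parent avoids. This occurs with one analog of the crosslinker colibactin, with the cause unproven, and remains a suspicion for dyes. Prepare matched duplexes with one binding site, substituting GC pairs singly and doubly at central and flanking positions. Titrate both dyes in the nuclear staining buffer, and rank the duplexes within each dye below saturation. If the rankings agree, including the rejected sites, calibrate the new dye on nuclei of known composition. If they differ, measure the ferns with the parent.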